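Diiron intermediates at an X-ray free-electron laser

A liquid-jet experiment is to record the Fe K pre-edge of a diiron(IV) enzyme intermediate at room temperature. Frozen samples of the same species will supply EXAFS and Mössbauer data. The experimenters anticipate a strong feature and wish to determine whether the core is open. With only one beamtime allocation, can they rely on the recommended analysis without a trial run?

Two things need no trial: a large area alone cannot establish opening, and asymmetric closed candidates belong in the comparison. With terminal hydroxide, these can rival open cores in calculated intensity. The roughly fourfold gain over symmetric cores, however, comes from one high-spin methane monooxygenase model and cannot be assumed for measured spectra.

Calculate all three classes beforehand, and check one common calibration against known complexes on this instrument, allowing at least 10% area error. Then proceed, selecting the best simultaneous match to pre-edge, Fe–Fe distance and Mössbauer data.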